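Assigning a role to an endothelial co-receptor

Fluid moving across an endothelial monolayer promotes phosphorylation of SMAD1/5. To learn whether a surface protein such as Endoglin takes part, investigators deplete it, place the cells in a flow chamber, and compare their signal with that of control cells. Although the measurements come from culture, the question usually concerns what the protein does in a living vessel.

The medium largely determines the answer, because serum provides the pathway's ligands, BMP9 and BMP10. Starvation followed by flow in 0.2% serum gives strong induction over a quiet baseline, but leaves BMP9 below the roughly 50 pg/mL needed for half-maximal ALK1 activation. A co-receptor that gathers ligand can then appear necessary even if well-supplied cells manage without it.

Make complete medium with 20% serum the principal condition, and omit starvation. Expose control and depleted monolayers to no flow, low shear and high shear. Collect them at 30 minutes and also at 24 hours, since vascular cells live under sustained flow. Include a brief, starved, low-serum run for comparison, and judge depletion against its own control in each setting.

Endoglin depletion weakens the acute response in 0.2% serum, leaves it detectably unchanged in neither direction in 20%, and elevates pSMAD1/5 after a day in 20%. A physiological requirement is credible only when a defect persists with abundant ligand.

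This pattern rests on limited HUVEC work. Restore BMP9 to low serum to check its cause, and test other co-receptors individually.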